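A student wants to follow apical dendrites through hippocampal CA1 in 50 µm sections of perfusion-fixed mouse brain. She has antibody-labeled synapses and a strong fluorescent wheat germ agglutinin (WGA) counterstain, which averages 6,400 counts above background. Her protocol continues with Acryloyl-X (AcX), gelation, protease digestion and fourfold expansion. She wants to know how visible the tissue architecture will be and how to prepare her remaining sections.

**1. Should she expect 100 counts after expansion?**

No. The volume average is 6,400 × R/4³, which reaches 100 only if the retained fraction R is one. AcX couples to amines, and lysine-poor WGA is retained badly regardless of its initial brightness. The roughly one-half retention of antibodies is no guide.

**2. How should she label the remaining sections?**

She should use biotinylated WGA (try 5–20 µg/mL), followed by acrylamide-modified streptavidin (try 10–20 µg/mL), each overnight and followed by washing. The streptavidin must go on before gelation, because its own anchors then fix the pattern in the polymer. AcX is still needed for her antibodies and tissue proteins. After digestion and protease washout, she reveals the pattern with about 1 µM biotin-coupled fluorophore overnight, washes and expands.

**3. How can she confirm the benefit?**

Experience varies across laboratories, so she should process both labels together, plus a section lacking WGA to show background binding. For the direct stain, she can estimate R by dividing integrated, background-subtracted signal after expansion by that before, using the same anatomical volume and settings.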